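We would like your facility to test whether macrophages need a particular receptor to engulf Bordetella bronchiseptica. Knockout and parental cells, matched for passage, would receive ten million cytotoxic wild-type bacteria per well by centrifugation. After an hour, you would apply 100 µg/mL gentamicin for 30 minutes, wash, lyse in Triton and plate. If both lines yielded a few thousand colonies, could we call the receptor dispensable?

Thank you for the details. Your inference treats escape from a destructive agent as proof of enclosure. That holds only if the agent destroys everything unenclosed, since the remainder is collected along with the real contents. People studying cell-released vesicles meet this when virus particles in their pellets withstand an RNA-digesting enzyme, and viral RNA is mistaken for vesicle cargo.

In your wells, the enclosure is the macrophage and the remainder is adherent bacteria that gentamicin hasn't killed. Internal recovery can be only 0.01%, or 1,000 colonies from your inoculum. A few thousand survivors could make the lines look alike, and you might dismiss a receptor that matters.

Killing external B. bronchiseptica within 30 minutes can take roughly 1 mg/mL, ten times the enteric dose you propose. Because that value comes from a single strain background, we would first treat your full inoculum without macrophages at 0.25–2 mg/mL, wash, and plate everything. We would use the lowest dose that leaves no colonies on repeat testing. We would also skip centrifugation, which accelerates cytotoxic damage and opens cells to the drug, and check that neither line releases more lactate dehydrogenase than its uninfected control.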